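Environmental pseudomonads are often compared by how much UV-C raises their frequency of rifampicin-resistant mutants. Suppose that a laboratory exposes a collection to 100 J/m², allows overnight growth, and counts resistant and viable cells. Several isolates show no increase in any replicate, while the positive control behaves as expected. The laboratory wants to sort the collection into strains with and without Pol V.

**Do the unresponsive isolates lack Pol V?** That remains unknown. This dose can hide induction, probably by killing prospective mutants, and even strains with several Pol V operons can be UV-sensitive.

**Why don't the controls and replicates settle it?** The control may tolerate more UV, and replicates repeat the same overdose.

**What should come next?** Test 0, 2, 5, 10, 20 and 100 J/m², recording immediate survival and the ratio of irradiated to unirradiated median mutant frequencies. Low doses may reveal severalfold or much greater induction. Evidence is too sparse to name one best dose.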